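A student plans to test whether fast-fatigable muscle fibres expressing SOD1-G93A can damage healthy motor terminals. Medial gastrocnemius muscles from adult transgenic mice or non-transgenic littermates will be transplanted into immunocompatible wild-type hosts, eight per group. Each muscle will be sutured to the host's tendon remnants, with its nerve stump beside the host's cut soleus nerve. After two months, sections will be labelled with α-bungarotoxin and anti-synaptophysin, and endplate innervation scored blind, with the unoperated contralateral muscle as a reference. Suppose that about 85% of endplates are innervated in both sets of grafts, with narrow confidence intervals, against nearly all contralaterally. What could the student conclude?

The result depends on what those grafts have become by two months. A mouse medial gastrocnemius is a few millimetres thick, while diffusion sustains only roughly the outer tenth or two of a millimetre. Most fibres will die within a day or so, before vessels return, and regenerate from donor satellite cells. They should retain the transgene, but their fibre type will be strongly influenced by the new nerve.

That nerve is the main problem. The soleus nerve has roughly 20 to 30 motor neurons, almost all slow or fast fatigue-resistant, and they are active for hours a day, compared with minutes for fast-fatigable units. Reinnervation takes roughly two to four weeks, leaving four to six weeks of this activity, and regenerating fibres adapt within weeks. You should therefore expect a large shift towards oxidative type I and IIa fibres, with few of the IIb fibres that the student wants to test. Even if some persist, their terminals will belong to motor neuron types that are relatively resistant in this disease. Damage confined to a remnant of 5% of the fibres could lower the overall score by at most five points.

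Nerve capacity is a smaller concern. Axons that normally serve roughly a thousand fibres face a muscle that had several thousand, but motor units can expand severalfold and grafts regenerate smaller. This limit, together with surgery, could readily explain 85% in both groups. The month or so of contact also leaves slower toxicity untested.

Your student could conclude that regenerated SOD1-G93A muscle accepts and maintains wild-type soleus terminals about as well as control muscle over two months. The result would not show that fast-fatigable fibres are harmless, because they were probably largely absent. To test that, join the graft to the host's medial gastrocnemius nerve, confirm IIb myosin and human SOD1 expression, and score endplates by fibre type, including at a later time point.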